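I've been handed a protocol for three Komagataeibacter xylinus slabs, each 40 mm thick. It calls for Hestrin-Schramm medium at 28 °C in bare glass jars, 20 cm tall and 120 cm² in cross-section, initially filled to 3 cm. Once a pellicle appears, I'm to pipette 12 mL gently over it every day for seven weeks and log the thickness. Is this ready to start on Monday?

Running out of headspace is the first thing anyone would check, but seven weeks of feeding adds only about 5 cm, and I have 17 to spare.

The protocol does assume that something floating will stay on top while it gains weight and has liquid poured on it. An unfastened layer eventually ends up below the surface. Because growth is concentrated where liquid meets air, it then resumes above the drowned layer instead of adding to it.

My 12 mL makes a 1 mm feed. That sounds too small to matter, but it's enough to submerge these pellicles, and I should expect a fresh sheet every few days. The thickness log could look respectable throughout, and I'd still finish with three piles of loose sheets and no slab.

Before Monday, then, each jar needs an anchor for its first pellicle. I'll hang woven stainless mesh from the rim on stiff supports, level at the 3 cm mark, and fill until the meniscus is at the mesh. The aperture should be about 1 mm, since the hold comes from cellulose growing into the gaps. On 0.2 mm mesh it would just lie loose, and from 2 mm mesh I'd recover less. Once the pellicle has formed there, I'll give the daily 12 mL, leaving the mesh in place and expecting a little under 1 mm of growth a day. If I see liquid between layers, I'll inspect the attachment before reducing the feed.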